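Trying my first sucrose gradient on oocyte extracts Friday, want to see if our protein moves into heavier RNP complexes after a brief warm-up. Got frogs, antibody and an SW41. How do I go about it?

Assuming these are Xenopus, I'd run control and warmed extracts on 10 to 50% gradients and blot every fraction. Defolliculate the day before and rest stage VI oocytes at 18°C. Use 50 per gradient from one frog, trying 33°C for 20 minutes if you haven't chosen a treatment.

Homogenize immediately on ice in 500 µL of 20 mM HEPES pH 7.4, 100 mM KCl, 5 mM MgCl2, 1 mM DTT and 0.3% NP-40, with protease and RNase inhibitors. Spin at 10,000 g for ten minutes and take the layer between lipid and yolk. Save some input and the pellet, because large granules can be lost here.

Prepare 11 mL gradients in detergent-free buffer on Thursday by layering five sucrose steps and leaving them cold overnight. Load 300 µL, balance carefully and spin with all six buckets attached at 36,000 rpm for two hours at 4°C. Collect twelve fractions from the top, read A260, precipitate with TCA and blot, including the tube's pellet.

Expect a dominant 80S peak and few polysomes, which is normal for oocytes. Run an RNase-treated warmed extract without inhibitor too, since a shift that disappears suggests RNPs rather than aggregates. Adding 25 mM EDTA to another helps distinguish polysome association. If your protein stays near the top, try 5 to 25% sucrose for four hours. If there's still no shift and nothing extra in the pellets, complexes formed under mild heat might be falling apart in the extract. Before ruling them out, try crosslinking both warmed and control oocytes before lysis, starting with 1% formaldehyde on ice and a 0.1 M glycine quench, though the timing will need working out for oocytes.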